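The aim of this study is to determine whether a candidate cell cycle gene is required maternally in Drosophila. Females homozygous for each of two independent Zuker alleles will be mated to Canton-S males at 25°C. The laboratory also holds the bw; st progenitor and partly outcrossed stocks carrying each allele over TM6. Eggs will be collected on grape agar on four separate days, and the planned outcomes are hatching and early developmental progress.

Before examining any mutant, we will compare progenitor mothers with mutant/TM6 mothers, both mated to Canton-S. This progenitor hatches about half its eggs and such heterozygotes over four-fifths, so relying on either alone would shift the estimated deficit by about 30 percentage points. We will score 300 to 400 eggs per genotype after 48 hours at 25°C.

If both controls hatch well in our hands, mutants will be compared directly with the progenitor.

If the progenitor falls short, we will fix at least 150 eggs per cross after 50 and 90 minutes at 25°C, stain with 0.1 μg/ml DAPI, and hold them overnight at 4°C in 90% glycerol. Stage will be calculated as cycle ≈ 1 + log2(nuclei) through cycle 8 and estimated from peripheral nuclei afterward.

We expect the progenitor's failures to lie at or before cycle 1, and will examine them with a sperm tail marker. Eggs lacking a tail will be recorded as unfertilized, while stalled eggs containing one will point to arrest after sperm entry.

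For each allele, ordinal logistic regression will compare the mutant and the two controls. The three pairwise P values, in increasing order, will face thresholds of 0.0167, 0.025 and 0.05, with testing halted at the first failure.

We will fit all eggs, then refit after excluding from every genotype those that have not completed cycle 1. For this stock, exclusion removes the staging gap between controls and preserves the ability to detect a later delay. Both fits and the excluded fractions will be reported. The restricted fit cannot address mutant effects at or before cycle 1, and neither fit quantifies the hatching loss due to the mutation.

If the controls converge and both alleles lag behind them, we will report a probable maternal effect and seek confirmation by transgenic rescue. If the controls remain different or the lag is lost, we will withhold the claim, try outcrossing, and repeat the assay.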